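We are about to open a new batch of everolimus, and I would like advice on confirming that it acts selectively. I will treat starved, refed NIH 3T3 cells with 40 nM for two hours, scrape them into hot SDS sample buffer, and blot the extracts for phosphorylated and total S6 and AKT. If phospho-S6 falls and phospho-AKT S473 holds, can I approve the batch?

Yes, you can. This treatment complicates mTOR co-IPs from digitonin lysates, where Rictor recovery falls along with Raptor and both need normalizing to precipitated mTOR. You are measuring phosphorylation in whole-cell SDS extracts, so complex recovery never enters your result. The familiar signaling expectation applies.

Run refed vehicle alongside the drug, divide each phospho-signal by its total protein, and compare the two conditions. If S6 phosphorylation is suppressed and AKT S473 is preserved, record the expected selective signaling response and approve the batch.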